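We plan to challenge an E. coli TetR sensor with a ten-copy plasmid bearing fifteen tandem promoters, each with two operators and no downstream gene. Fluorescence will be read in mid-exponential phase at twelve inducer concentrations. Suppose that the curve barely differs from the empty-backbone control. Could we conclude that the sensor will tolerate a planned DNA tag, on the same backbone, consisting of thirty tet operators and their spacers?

Model answer. The inference uses one set of binding sites as a stand-in for another, on the strength of their number alone. Yet the load that sites impose depends on how fully they are occupied, and that can vary with the DNA in which they are embedded. Tolerating a weak competitor says little about tolerating a strong one.

Both plasmids supply about 300 sites per cell, but the test sites lie within promoters, which can fire without a gene. Initiation may make them harder for TetR to occupy, though this explanation has not been separated from an effect of spacing. The test would understate the tag's load, and could pass a sensor that later leaks.

We could conclude only that the sensor tolerates this promoter array. Operator for operator, a bare array withdraws more TetR than a promoter array does, so the tag should push the sensor further towards high leak, low fold induction and a low midpoint. How much further cannot be calculated from the count. Test the actual thirty-operator tag, together with versions carrying ten and twenty, against the empty backbone. Include uninduced cultures and concentrations below the planned range, and shorten the tag if the full version moves the curve too far.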